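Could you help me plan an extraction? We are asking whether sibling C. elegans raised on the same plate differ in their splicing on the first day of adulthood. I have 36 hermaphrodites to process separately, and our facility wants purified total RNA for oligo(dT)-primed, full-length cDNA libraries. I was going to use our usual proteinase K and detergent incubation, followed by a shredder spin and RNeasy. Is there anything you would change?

Yes, I would skip the incubation altogether. It can leave you with a normal quantity of badly degraded RNA despite both columns, and the resulting 3′ bias could make siblings look different. Put each washed, undigested worm into 350 µL of RLT with 1% beta-mercaptoethanol and a 5 mm steel bead. Mill immediately, twice for 2 minutes at 20–30 Hz, then proceed to RNeasy. Expect similar recovery with far better integrity. These settings are provisional, and single worms are difficult to assess, so confirm sharp ribosomal peaks on pools of about 30 first.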